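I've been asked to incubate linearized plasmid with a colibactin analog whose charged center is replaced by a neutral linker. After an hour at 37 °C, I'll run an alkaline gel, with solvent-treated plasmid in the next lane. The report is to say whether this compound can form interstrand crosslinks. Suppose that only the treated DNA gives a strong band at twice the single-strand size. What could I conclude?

Incomplete denaturation would be the usual objection, but the solvent lane would expose it.

I notice that this molecule is missing a recognition group. Where such a group both attracts one site and excludes others, its loss can invert the preference. That probably explains why a neutral-linker analog can favor GC-centered DNA while scarcely crosslinking colibactin's AT-rich target. It misleads when the answer depends on which sequence reacts.

My compound may well have switched sites too. But the report asks only whether the strands become joined, and a crosslink anywhere along the plasmid holds them together. No change of location could make this positive result false.

I'll run the two lanes as planned, with a size marker. If the band appears as supposed, I'll report that the analog forms interstrand crosslinks under these conditions.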